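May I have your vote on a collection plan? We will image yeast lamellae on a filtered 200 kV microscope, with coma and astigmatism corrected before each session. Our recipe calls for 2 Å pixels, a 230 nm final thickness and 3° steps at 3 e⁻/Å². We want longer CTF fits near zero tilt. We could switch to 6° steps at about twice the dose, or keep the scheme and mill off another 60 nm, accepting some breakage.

Poor beam alignment is what people usually ask about first, but your routine corrections cover it. Your choice really turns on the fact that one curve is being fitted to a whole column of material. If each slice of a sample produces fringes with a slightly different spacing, they agree at first and then drift out of phase. Stronger illumination scales up all the slices together and leaves the disagreement intact.

In your yeast, the fringes are Thon rings, whose spacing changes with the defocus of each slice. This is probably what shortens fits on thick lamellae. With 6° steps you could lose half your views, make alignment harder, and get only a more reassuring score in return.

I vote for milling. At 300 kV, untilted lamella images score higher as the dose goes from about 1 to 9 e⁻/Å², yet their fitted resolution barely shifts, and follows local thickness instead. The evidence is narrow and doesn't cover 200 kV, so test it before risking a whole grid.

Prepare a few lamellae at 230 nm and a few at 170 nm. On each, record images perpendicular to the lamella at 3 and 6 e⁻/Å², and measure local thickness by tomography. Plot fitted resolution against thickness, marking the two doses separately. If your instrument behaves the same way, the doses should overlap and the thin areas should fit further. In that case, keep the 3° steps and mill to the thickness at which the plot reaches the resolution you need.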